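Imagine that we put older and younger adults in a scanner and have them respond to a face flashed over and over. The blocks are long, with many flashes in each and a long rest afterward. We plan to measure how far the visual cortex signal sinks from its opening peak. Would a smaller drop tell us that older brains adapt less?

You need more than the drop. Add up identical responses on a computer, each with a trailing undershoot. Now make the undershoots shallower. The plateau rises, the opening peak hardly moves, and nothing has adapted! So measure three things in your volunteers: the peak, the plateau and the dip after the block. Compare each with confidence intervals. If the dips differ, begin by comparing plateaus in older and younger people with matching dips. Make adaptation your leading interpretation only when the peaks agree, and either the dips agree or the gap outlives matching.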